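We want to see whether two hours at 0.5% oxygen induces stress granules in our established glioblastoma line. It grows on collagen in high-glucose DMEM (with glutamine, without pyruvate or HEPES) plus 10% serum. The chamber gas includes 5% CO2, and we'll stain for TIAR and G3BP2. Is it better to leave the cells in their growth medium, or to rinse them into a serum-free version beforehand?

People often fear pH drift without HEPES, but your CO2 will keep the bicarbonate buffer working.

Carrying a growth medium into a stress assay does raise another question, since something put there to nourish cells can conceal their response. For hypoxic granules in glioblastoma, the known offender is sodium pyruvate. Many DMEM formulations contain 1 mM, which can produce a false negative and is the reason for changing medium an hour ahead. That requires a formulation that supplies it, however, and yours doesn't. Your cells are already in the medium they would be switched to, and serum-grown lines can keep their 10% serum.

Leave them in it. Remove half the volume just before hypoxia, flush for ten minutes, and reflush halfway through. Fix the moment the two hours end, and compare double-positive cytoplasmic foci with those in matched normoxic controls.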